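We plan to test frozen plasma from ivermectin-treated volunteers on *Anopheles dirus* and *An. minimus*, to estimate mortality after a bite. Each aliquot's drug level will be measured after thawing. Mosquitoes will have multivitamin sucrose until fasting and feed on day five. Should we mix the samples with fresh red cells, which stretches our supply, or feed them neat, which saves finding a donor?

Decay in the freezer won't go unnoticed, as you will have drug levels for the samples as fed.

The real choice is whether to let a fraction represent the whole material. Animals may accept a fraction and thrive on it, yet respond differently to a drug that it carries.

Concentration for concentration, neat plasma would understate the whole-blood kill of *An. dirus* and overstate that of *An. minimus*. This reversal has no known explanation, and one adjustment cannot serve both. Your long vitamin course would make *An. dirus* look more tolerant too.

I would add the cells. Use fresh, compatible ones at a hematocrit of about 0.45, and record the meal concentration as 0.55 times the plasma concentration. Reconstituted blood isn't yet proven equivalent to fresh, so compare them in each species at matched concentrations that kill only some females. Also end the vitamins 48 hours after emergence, moving from 5% syrup with 5% sucrose to 10% sucrose alone. That appears to help control survival while sparing you most of the rise in LC50.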